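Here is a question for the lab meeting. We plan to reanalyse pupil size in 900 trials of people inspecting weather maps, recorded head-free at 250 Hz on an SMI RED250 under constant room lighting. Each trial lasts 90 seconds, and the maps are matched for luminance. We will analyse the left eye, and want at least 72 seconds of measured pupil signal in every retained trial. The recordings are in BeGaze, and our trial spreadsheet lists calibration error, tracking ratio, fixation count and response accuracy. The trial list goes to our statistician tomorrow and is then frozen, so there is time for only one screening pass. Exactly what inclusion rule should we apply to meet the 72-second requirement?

Seventy-two seconds out of ninety is 80%, so the tempting rule is a tracking ratio of at least 80%. Whether that works depends on what the software counted.

Calibration error concerns where people were looking, and response accuracy concerns their performance, so neither measures signal duration. Fixation count depends on viewing strategy and event detection. Constant lighting and matched luminance help you interpret pupil size, but do not guarantee that it was recorded.

Tracking ratio comes closer, but it summarises available gaze positions, whereas you need diameters from one particular eye. Depending on the settings, it may reflect the other eye or combined gaze. Leaving the head free also allows a turn to hide the left eye while the right remains tracked. A trial could therefore pass at 80% with too little left pupil signal. Raising the threshold to 90% would discard good trials without guaranteeing the remainder.

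The export matters too. Event summaries attach an average pupil size to a whole fixation, which can conceal gaps, and interpolation fills blinks with values that were never measured. Missing data may also be written as zeros, so counting rows or nonempty cells would overstate what you have.

Fortunately, you can count the required quantity directly. At 250 Hz, each sample represents four milliseconds, making 72 seconds equal to 18,000 samples. An absolute count also handles dropped frames and shortened recordings. One batch export from BeGaze and a short script should cover all 900 trials today.

Include a trial only if its raw, uninterpolated export contains at least 18,000 distinctly timestamped samples within the 90-second window that have a finite left pupil diameter above zero and fall outside marked left-eye blinks. Before running the pass, inspect one trial containing blinks to confirm the sample spacing and how missing values are coded. I am confident this rule matches your requirement, although I cannot tell how many trials the tracking ratio would have misclassified.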